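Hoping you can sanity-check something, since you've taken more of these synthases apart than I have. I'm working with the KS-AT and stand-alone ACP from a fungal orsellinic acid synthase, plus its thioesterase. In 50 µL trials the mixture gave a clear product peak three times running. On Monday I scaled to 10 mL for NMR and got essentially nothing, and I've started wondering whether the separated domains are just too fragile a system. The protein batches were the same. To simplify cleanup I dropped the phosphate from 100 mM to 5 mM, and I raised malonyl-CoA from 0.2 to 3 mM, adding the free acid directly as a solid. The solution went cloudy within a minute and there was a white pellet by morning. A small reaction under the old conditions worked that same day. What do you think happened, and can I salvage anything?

You almost certainly precipitated the proteins with acid. Malonyl-CoA free acid carries several acidic protons, so 3 mM easily overwhelms 5 mM phosphate. That fits the immediate clouding, and your successful small reaction that day shows that the separated domains are fine.

Check the supernatant's pH, which I'd expect to be around 5 or lower, and run some pellet on SDS-PAGE. If the pH is still near neutral, the next suspect is low ionic strength. You can test that by putting the proteins into 5 mM phosphate without substrate.

The malonyl-CoA is the part most worth rescuing. You added about 25 mg, little will have been consumed, and it tolerates mild acid well. Spin down the mixture, check the supernatant by HPLC against fresh material, and freeze it until needed. If it is largely intact, restore the buffer and pH, then add fresh enzymes. The pellet is probably a loss, although resuspending a little in your original buffer and assaying it costs almost nothing.

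For the next attempt, I'd do the following:

- Return to 100 mM phosphate at your original pH. It stays in the aqueous layer during extraction, so it adds no cleanup.
- Dissolve the malonyl-CoA separately on ice and bring it to about pH 6 with bicarbonate, avoiding an alkaline overshoot that would hydrolyse the thioester. Check the complete mixture's pH and add the enzymes last.
- Test the exact recipe at 50 µL with 0.2, 1 and 3 mM malonyl-CoA, keeping any starter in proportion. If the higher concentrations inhibit, feed it in portions or use a larger volume.
- Follow the large reaction by HPLC until it plateaus, acidify to pH 2 to 3, and extract three times with ethyl acetate. Evaporate with little heat, since orsellinic acid can decarboxylate.

At three malonyl units per product, your 30 µmol gives at most about 1.7 mg, so even 30% conversion should provide a good proton spectrum.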